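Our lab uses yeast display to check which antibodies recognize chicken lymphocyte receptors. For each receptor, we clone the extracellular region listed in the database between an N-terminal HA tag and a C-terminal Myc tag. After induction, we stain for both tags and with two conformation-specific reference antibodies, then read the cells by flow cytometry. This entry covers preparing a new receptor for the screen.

1. Build a second construct lacking any hydrophobic membrane-proximal stretch outside the predicted fold. The annotation describes topology, and a dozen or so surplus residues can strongly dim both tags and nearly abolish conformational binding, probably through aggregation and intracellular retention.
2. Try exon junctions as cut points, keeping structural cysteines and needed epitopes so that trimming removes nothing essential.
3. Omit the native signal peptide. The vector supplies one, and retaining both can be similarly harmful.
4. Induce each version three times independently. Set voltages on a separate, well-displayed control, since untrimmed cells may be barely above background.
5. Divide each geometric mean fluorescence by the trimmed value. Two low tag ratios indicate poor display, and a lower antibody ratio suggests poorer folding too. Losing Myc alone suggests truncation.
6. Heat aliquots for ten minutes at 45 to 75 °C, cool and stain. Falling binding confirms that the antibodies report folding.
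7. Screen with the best-binding, best-displayed version. The evidence comes from one mammalian protein, so measure the effect for each chicken receptor.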